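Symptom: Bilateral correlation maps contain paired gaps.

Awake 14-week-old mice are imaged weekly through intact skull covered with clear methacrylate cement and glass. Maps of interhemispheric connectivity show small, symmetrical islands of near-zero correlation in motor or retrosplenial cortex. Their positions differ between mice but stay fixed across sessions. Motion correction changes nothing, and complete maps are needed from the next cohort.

Build future windows with NOA61 beneath the coverslip, clearing all bubbles under magnification before UV curing with the eyes shielded. Methacrylate and cyanoacrylate can harden before flaws are fixable, and one blind spot produces two gaps because mirror pixels share a correlation.

In existing animals, look for a blemish at either site and mask both. Do not resort to pretreatment: urea/detergent windows tend to deteriorate, while EDTA yields no appreciable improvement. Some groups get lasting results from cement, so verify the benefit by tracking obscured area each week.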